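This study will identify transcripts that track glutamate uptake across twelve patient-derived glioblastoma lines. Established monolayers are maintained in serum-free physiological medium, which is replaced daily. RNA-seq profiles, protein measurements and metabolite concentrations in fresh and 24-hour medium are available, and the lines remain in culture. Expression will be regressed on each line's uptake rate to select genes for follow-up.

Uptake will be remeasured before any regression. These cultures can exhaust their roughly 100 µM glutamate in about 3 hours and go without for the other 21. The existing endpoints could therefore leave us correlating expression with supply divided by protein.

We will sample at 0, 0.5, 1, 2, 3, 6 and 24 hours, adjusting for cell-free wells. Only the initial linear loss above the detection limit will be fitted. The regression will use that loss (µM/h) multiplied by volume (mL) and divided by protein (mg). Because evidence for rapid clearance is mixed, we will check it in every line.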